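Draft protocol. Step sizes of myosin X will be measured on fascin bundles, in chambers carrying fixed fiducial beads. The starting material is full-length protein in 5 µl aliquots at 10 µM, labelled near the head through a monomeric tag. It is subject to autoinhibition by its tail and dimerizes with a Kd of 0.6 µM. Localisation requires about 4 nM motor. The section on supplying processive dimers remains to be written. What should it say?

Comments. Stage drift, the first objection to most stepping measurements, can be corrected from the fiducial beads. The missing section turns on something else, which is that storage favours assembly while observation favours disassembly. On passing between such conditions, a population keeps some memory of its earlier state. Affinity fixes how much complex will finally remain, but the off-rate fixes how long the excess lasts, and a guessed rate is no basis for cancelling an experiment.

In this protocol, roughly five chains in six are paired in the aliquot, compared with little more than one in a hundred at equilibrium in the chamber. Planning around the latter would understate the motors available and invite a fusion that might alter the geometry whose steps you want to measure.

Full-length myosin X needs no such help, nor any cargo. Diluted just before use, it provides enough active dimers in spite of its inhibitory tail, most likely because they come apart slowly. Their lifetime has not been measured, so the section should include a timing check.

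1. Leave each aliquot at 10 µM while preparing and focusing the chamber.
2. Dilute to 4 nM in imaging buffer with about 2 µM ATP, so that individual steps can be resolved.
3. Load immediately and note the time since mixing.
4. Count runs per actin length per minute in a series of unbleached fields. Compare with a sample diluted well beforehand, in which fewer runs would suggest that stock dimers are being lost.
5. Collect stepping traces within the productive period, using a new dilution for every chamber.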